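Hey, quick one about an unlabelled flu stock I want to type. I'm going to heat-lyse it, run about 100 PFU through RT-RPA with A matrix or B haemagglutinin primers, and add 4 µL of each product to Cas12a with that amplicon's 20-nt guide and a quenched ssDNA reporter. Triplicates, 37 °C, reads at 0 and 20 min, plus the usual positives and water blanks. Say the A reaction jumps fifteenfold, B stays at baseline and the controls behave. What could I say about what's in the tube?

The useful detail is that your signal needs two separate sequence matches: the primers have to amplify something, and the guide then has to recognise it. RPA does make plenty of off-target DNA, so could 4 µL of product switch on Cas12a through sheer abundance? Not to that degree. Reporter cleavage requires extensive pairing with the guide, plus a suitable PAM in double-stranded DNA, and unrelated products are very unlikely to supply that. Your water blanks contain the same primers and can make the same primer artefacts, yet they stayed dark. A fifteenfold rise in 20 minutes is what I'd expect from the real matrix amplicon.

So you can say the tube contains influenza A, with no influenza B detected. About 100 PFU supplies ample genome copies, and the working B positive makes that negative meaningful down to the assay's detection limit. Matrix is conserved across A subtypes, so label it as influenza A, subtype undetermined.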